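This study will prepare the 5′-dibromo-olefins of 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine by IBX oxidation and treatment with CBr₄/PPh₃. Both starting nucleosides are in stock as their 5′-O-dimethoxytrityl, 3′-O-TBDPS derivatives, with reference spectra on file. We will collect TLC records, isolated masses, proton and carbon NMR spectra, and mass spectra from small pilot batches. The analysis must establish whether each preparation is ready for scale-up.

Each substrate will be N3-benzoylated, and that protection verified, before any oxidation. Going directly to the aldehyde, as one would with thymidine, risks converting most of either uridine into polar material that further heating cannot rescue. Reaction between uracil and the aldehyde is only a proposed explanation, and our yields will not test it.

Benzoylation will use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine at room temperature for 3–4 hours. Detritylation will come afterward, so that the 5′-hydroxyl escapes esterification. We will then apply three checks.

1. The purified alcohol must lack an imide NH signal and show a benzoyl carbonyl near 168–170 ppm.
2. The olefin must show a vinyl doublet near 6.25 ppm in CDCl₃ (J ≈ 9 Hz) and a 1:2:1 dibromide isotope pattern. Calculated masses will include 104 g/mol for the benzoyl.
3. Isolated yield should be around half over oxidation and olefination, or about a third overall.

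Pilots that pass will be scaled up. A predominantly polar crude will prompt a check for benzoyl loss before any conditions are changed.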